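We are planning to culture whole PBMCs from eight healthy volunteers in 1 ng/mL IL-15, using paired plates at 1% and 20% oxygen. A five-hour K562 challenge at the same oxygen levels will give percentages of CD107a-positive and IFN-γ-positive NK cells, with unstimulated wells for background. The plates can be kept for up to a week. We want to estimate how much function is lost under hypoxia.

Let H and N be the background-subtracted percentages at 1% and 20%, giving the ratio H/N. Each is an average over cell generations:

Response = Σ (fraction of cells with k divisions × response after k divisions).

Hypoxic NK cells barely divide, so H remains dominated by generation zero. Normoxic cells move into later generations, which produce less cytokine. N therefore falls with time, and H/N can rise without any improvement in H.

It follows that we should harvest before much division accumulates. On day 3, expect both ratios below 1. By day 7, expect IFN-γ above 1 and CD107a near 1, although division accounts poorly for the latter. These expectations require whole PBMCs, since enriched NK cells stay near 1 on both days.

The explanation is plausible but unproven. To test it, add a division dye before seeding, pilot both days, report H and N separately, and see whether the IFN-γ gap shrinks within matched generations.

Target death appears nowhere in this equation. Killing remains impaired on day 7, so we must measure it directly.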